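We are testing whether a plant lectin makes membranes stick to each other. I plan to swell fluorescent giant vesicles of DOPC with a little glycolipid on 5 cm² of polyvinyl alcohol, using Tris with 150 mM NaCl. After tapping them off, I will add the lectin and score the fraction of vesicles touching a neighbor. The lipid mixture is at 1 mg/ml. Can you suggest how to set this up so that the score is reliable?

A quick score could credit the lectin with contacts created by your harvest. Physiological salt favors packed hemispheres that remain joined to the film, and tapping detaches them as clusters resembling protein-driven adhesion. You need to begin with single vesicles, which calls for sparse lipid and mild flow.

1. Distribute only 6.5 µl of stock evenly over your 5 cm², giving 1.3 µg/cm².
2. Apply vacuum for at least two hours, then swell for roughly an hour in 1 ml of buffer.
3. Lift the vesicles off by softly pipetting 200 µl back and forth just over the film. Avoid tapping, and skip sonication, which yields smaller vesicles with tubules and debris.
4. Transfer through a cut tip into a chamber precoated for five minutes with 3 mg/ml beta-casein.
5. Score contacts before adding lectin, and keep a lectin-free control. If clusters are already common, start again with less lipid.

The evidence is qualitative and limited to DOPC. For your glycolipid mixture, tally single, clustered and damaged vesicles from tapped and pipetted chambers prepared side by side.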